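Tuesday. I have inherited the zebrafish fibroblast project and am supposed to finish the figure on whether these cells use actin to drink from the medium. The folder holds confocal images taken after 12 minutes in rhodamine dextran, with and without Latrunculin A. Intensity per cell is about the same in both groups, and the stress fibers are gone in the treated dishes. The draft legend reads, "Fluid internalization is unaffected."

What catches my eye is the single 12-minute time point, with nothing on how fast dextran leaves. Fly cells can shed around 40% in five minutes, and latrunculin can slow that exit while cutting entry by over half. My treated cells could be drinking less and keeping more. The missing stress fibers only tell me that the drug is active.

I don't know that fish cells behave this way, so I need to measure it. First I'll give 1-minute pulses at 2 mg/mL, timing each dish, then add 3, 5 and 10 minutes. Every dish gets 30 minutes of drug in total. If the images are dim, I'll improve detection.

Next I'll load untreated cells for two hours, wash, and chase in drug or vehicle, sampling closely over five minutes. The initial fractional loss per minute gives k. My shortest pulse should be under 0.2/k, with control uptake roughly linear there.

If an early deficit fades and efflux is slower, both directions are inhibited. For now, the legend can claim only unchanged accumulation.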